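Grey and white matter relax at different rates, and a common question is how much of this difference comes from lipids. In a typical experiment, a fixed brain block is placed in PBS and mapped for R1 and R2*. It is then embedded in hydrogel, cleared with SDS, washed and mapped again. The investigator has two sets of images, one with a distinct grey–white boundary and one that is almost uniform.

Assigning the whole loss to lipids probably overstates their role. Cleared tissue can swell to roughly triple its volume, diluting what remains, and PBS does not restore its size. Equilibrate the block in 47.5% 2,2′-thiodiethanol (TDE), confirm that it is near its starting volume, and rescan, because some contrast may return. Taking C as the white-minus-grey rate, report 1 − C(after)/C(baseline) for both media. Neither is a pure lipid fraction, since TDE alters relaxation and clearing can remove iron. Evidence for the recovery is thin, so measure it for each rate.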